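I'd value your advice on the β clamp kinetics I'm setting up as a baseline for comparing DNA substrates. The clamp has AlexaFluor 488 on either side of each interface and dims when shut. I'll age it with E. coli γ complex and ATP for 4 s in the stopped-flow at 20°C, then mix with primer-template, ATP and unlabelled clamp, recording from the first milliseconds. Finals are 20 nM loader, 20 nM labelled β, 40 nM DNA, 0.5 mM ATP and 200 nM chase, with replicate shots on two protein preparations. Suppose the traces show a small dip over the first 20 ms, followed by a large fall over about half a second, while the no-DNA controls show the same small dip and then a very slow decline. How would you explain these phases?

A labelled clamp begins shut, with its paired dyes quenching each other. During the 4 s ageing step, ATP-bound γ complex binds and opens it, raising the fluorescence. At tens of nanomolar, binding and opening should take roughly a second or a few seconds, and the loader consumes a negligible share of the ATP without DNA. A substantial bright, open population should therefore reach the second mix.

That population then experiences a brief, fast push and a dilution. Flow could conceivably disturb the complex, but a protein assembly only about ten nanometres across feels very little shear force. To undermine the assay, the push would have to close or dislodge much of the population. The no-DNA trace would then lose much of its signal immediately, whereas it shows only a small dip, and a large DNA-dependent response remains available. A minor perturbation or optical settling is possible, but either is over roughly 25 times sooner than the main fall.

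Next, the open complex meets either primer-template or only buffer and chase. DNA triggers ATP hydrolysis, closure and release. Without DNA, the clamp eventually leaves the loader and shuts, and the tenfold excess of unlabelled clamp largely prevents its reopening. This route could compete with loading, but the very slow control decline shows that it contributes little within half a second.

The first 20 ms dip is therefore a DNA-independent mixing transient, whose exact origin need not be settled. The large fall is DNA-triggered clamp closure in essentially a single turnover, and the slow control decline is most likely spontaneous dissociation and closure, trapped by the chase. The baseline is suitable for comparing substrates. The main fall can be fitted after about 20 ms, or with the early transient fixed from the control, and reported as an observed closing rate that includes DNA binding and the steps leading to closure.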